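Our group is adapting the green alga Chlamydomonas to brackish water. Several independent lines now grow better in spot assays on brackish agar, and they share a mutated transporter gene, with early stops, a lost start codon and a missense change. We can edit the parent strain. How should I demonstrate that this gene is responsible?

Recreate the exact mutations individually at the parent's native locus, including the missense and an apparent null. Even early stops do not guarantee complete loss, so a deletion could grow worse in brackish water while resembling your mutants on other stresses or reporters. Use it only as a comparator.

Spot tenfold dilutions of parent, recreated mutants and evolved lines on your selecting medium and ordinary medium. Matching the evolved line shows that an allele suffices. The evidence for reversal is narrow and comes from yeast, so let this comparison decide for your alga.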